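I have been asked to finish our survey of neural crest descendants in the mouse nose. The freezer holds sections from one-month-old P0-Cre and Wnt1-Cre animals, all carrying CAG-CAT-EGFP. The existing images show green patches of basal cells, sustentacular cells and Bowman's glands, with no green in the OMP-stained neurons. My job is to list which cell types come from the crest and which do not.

I cannot put neurons in the second column yet. Both crosses share one reporter, so they share its blind spots. CAG-CAT-EGFP can leave receptor neurons dark beside bright neighbours with either driver, whereas P0-Cre with ROSA26-lacZ labels some of them.

My priority is therefore to breed P0-Cre to ROSA26-lacZ, changing both locus and promoter. I will detect both reporters with antibodies alongside OMP, set thresholds on Cre-negative littermates, and count widely spaced sections from each animal.

Before believing any negative, I need two controls. A germline-recombined reporter should label nearly every OMP-positive cell at one month, and a broadly expressed Cre acting at my driver's stage should show that it can recombine then. If the reporters disagree, I will sort dark neurons for genomic PCR. A recombined allele would indicate failed expression or detection.

Labelled neurons would still need confirmation with Wnt1-Cre and a search for local Cre expression. Results differ between labs, and silencing is an unproven explanation, so I must check this in our own colony.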